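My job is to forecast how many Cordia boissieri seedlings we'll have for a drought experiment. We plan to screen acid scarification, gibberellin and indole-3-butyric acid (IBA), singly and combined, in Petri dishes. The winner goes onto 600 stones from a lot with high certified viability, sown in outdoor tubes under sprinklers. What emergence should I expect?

Dead seed is the usual fear, but the certificate covers that. What bothers me is that one convenient setting judges every candidate, so those that work best elsewhere get marked down. Gene-finding programs suffer this when all are trained with the same length of flanking DNA, which hurts one and spares another.

Here the dish will probably pick gibberellin alone, at nearly half germinating. Outdoors I should expect nearer a tenth, perhaps because watering leaches the hormone. That figure is thinly supported, but a dish forecast could leave me badly short.

The dish ranking can reverse in soil, so I'll keep the full combination: 95% sulfuric acid for 120 minutes, neutralize, wash and dry; 100 mg/L gibberellin for 24 hours, drain and dry; then 3% IBA powder. I'll base my forecast on testing it against the simpler treatments and untreated seed in our tubes for at least two months.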